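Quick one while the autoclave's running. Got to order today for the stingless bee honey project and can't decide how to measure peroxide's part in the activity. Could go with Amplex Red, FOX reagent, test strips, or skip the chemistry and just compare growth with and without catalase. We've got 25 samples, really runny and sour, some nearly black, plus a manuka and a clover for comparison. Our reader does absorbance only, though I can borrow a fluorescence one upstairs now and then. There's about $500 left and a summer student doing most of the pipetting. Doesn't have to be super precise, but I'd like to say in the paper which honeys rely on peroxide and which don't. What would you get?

I'd buy catalase, plus a pack of peroxide strips. Growth with and without catalase tests whether a honey relies on peroxide, which a concentration alone can't do. It suits your reader and should fit the budget.

- Run twofold dilutions from about 25% down to 0.8% w/v, with roughly 5 × 10^5 CFU/mL of S. aureus, with and without fresh catalase at about 1,000 U/mL. Read OD600 at 18 to 20 hours against matching honey blanks, on three separate days.
- Include peroxide with and without catalase, enzyme-only and sugar-matched controls. Manuka should keep most of its activity, while clover will probably lose it. Catalase can also partly weaken manuka's methylglyoxal, so if that MIC shifts, test a matched dose of methylglyoxal in the sugar control, with and without enzyme, before crediting peroxide.
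- Check the pH in broth, because sour honeys can both inhibit growth and impair catalase. Retest those that stay active after neutralising them, and use the strips to confirm the peroxide is gone.
- Call a consistent fourfold or greater rise in MIC peroxide dependent, provided the strips show peroxide in the diluted honey without enzyme, and treat twofold as borderline.

Have the student pilot the two reference honeys and your darkest, sourest sample first.

If you later need concentrations, FOX is cheap and works by absorbance, but needs catalase-treated blanks and spike recovery checks. Amplex Red is more sensitive and can also be read near 570 nm, but it costs more and honey phenolics can interfere, so I'd skip it.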